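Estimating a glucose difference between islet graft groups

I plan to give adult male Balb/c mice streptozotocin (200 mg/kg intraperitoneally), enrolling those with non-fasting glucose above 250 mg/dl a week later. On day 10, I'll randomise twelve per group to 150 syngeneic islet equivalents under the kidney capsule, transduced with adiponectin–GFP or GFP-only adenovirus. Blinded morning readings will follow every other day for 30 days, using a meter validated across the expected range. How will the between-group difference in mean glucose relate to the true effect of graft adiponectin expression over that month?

Mice will vary in diabetes severity, and some may recover a little native beta-cell function, but randomising after enrolment spreads those tendencies across both groups. Both also share the surgery, islet dose and adenoviral exposure. Blinding limits observer bias, and the validated meter should avoid compressing high readings. Average the readings within each mouse, so that the comparison has twelve independent values per group.

The difference in group means will be an unbiased estimate of the effect of adiponectin expression, relative to GFP alone, on morning glucose over that month. It will differ from the true effect by sampling error, with a 95% margin of roughly 0.85 between-mouse standard deviations.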